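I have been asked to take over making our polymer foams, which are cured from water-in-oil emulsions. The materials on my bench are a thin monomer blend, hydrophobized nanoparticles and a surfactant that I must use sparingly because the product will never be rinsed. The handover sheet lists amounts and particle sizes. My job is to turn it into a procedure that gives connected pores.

My main decision is when the surfactant enters. Mixed with the particles at the outset, it could prevent a stable emulsion. Added after all the water, so little might leave the pores closed.

I will therefore disperse the particles in monomer, shake in two thirds of the water, add the surfactant diluted with its own mass of monomer, and shake in the remainder. I am choosing shaking because centrifugal mixing may fail with particles. This does not necessarily work in every lab, so I will examine a cured fracture surface for windows.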